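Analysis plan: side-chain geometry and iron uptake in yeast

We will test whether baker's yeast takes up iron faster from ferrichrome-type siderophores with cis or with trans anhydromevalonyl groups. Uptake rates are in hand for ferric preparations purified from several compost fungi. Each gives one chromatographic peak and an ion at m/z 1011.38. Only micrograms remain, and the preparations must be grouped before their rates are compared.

Groups will be defined by MS/MS of the iron-free ligands. Spectra of the intact complexes are too similar for this purpose, and misclassification could conceal a real uptake preference.

After a pilot to check recovery at this scale, aliquots will be incubated with excess 8-hydroxyquinoline (60 °C, 30 minutes) and extracted five times with chloroform. The aqueous phases will be desalted on C18. We will verify a 52.91 Da shift and fragment [M+H]⁺ at m/z 958.47 in an ion trap, bracketing 35% normalized collision energy.

A preparation will enter the trans group if it shows prominent elimination of internal hydroxyornithine (130.074 Da) with every acyl group retained, supported by ions at 716.35, 759.39 and 629.31. It will enter the cis group if consecutive 112.052 Da acyl losses dominate. Losses will be measured from the precursor at a resolving power near 100,000 to exclude acyl plus water (130.063 Da).

Because these criteria have limited validation, intermediate cases will remain unclassified pending standards. Assignments will be fixed before uptake rates are compared.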